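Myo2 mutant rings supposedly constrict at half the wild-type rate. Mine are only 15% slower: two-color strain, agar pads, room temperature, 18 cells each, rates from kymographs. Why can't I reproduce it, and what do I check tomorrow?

My first bet is temperature. If this is myo2-E1, it is temperature sensitive, and a cool room could soften the defect while slowing wild type. Check the paper's allele, temperature and tags, then compare absolute rates: is your wild type too slow, or your mutant too fast?

- If conditions differ, match them, measuring temperature at the sample and allowing the same preincubation.
- If wild type is slow, suspect light, the pad or the tags. Use fresh pads made with growth medium, reduce exposure, and image one channel every one to two minutes. Tagged myosin or light chains can affect either strain, so compare a single-marker version.
- If the mutant is fast, check selection and analysis. Kymographs favor tidy rings, so include every ring that starts constricting, count stalls and failures, and fit the same phase. Check diameter versus circumference before comparing published numbers.
- If it still looks healthy, suspect a wrong genotype or suppressor. Thaw the original, sequence the allele, and backcross if needed. E1 should grow very poorly at 36°C. If one of your colors is GFP-Bgs1, remeasure both strains without it, since it partly rescues pxl1Δ and might also help myo2, though that is uncertain.

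Tomorrow, film both strains at the published temperature in low light, and streak them at 25 and 36°C with the untagged mutant parent. Eighteen cells should reveal a twofold difference, so prioritize independent days over more cells. If 15% survives all that, request the authors' strain for a direct comparison.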